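A cell biologist would naturally take protein in the supernatant of gently opened cells to be free in the cytosol. But I read that small vesicles stay up during a moderate spin, cargo included, while the standard contamination markers look clean. A much faster spin separates them.

My other reading concerns lymph nodes. Grinding and plating one counts bacteria caught in the capsule along with those inside the immune tissue, and rinsing probably won't clear them all. In both cases, being collected together gets mistaken for occupying the same place.

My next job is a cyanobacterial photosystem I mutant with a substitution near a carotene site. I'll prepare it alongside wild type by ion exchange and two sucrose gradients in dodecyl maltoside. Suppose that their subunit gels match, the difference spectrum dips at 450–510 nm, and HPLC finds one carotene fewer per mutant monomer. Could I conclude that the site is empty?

I would be deducing location from a pooled fraction as well, and such totals include whatever came along. My band is the supernatant or the whole node, and loose carotene is the vesicle cargo or the capsule's bacteria. Like those clean markers, my gels can't see the contaminant. HPLC counts it with the rest. One stray carotene per wild-type monomer could therefore persuade me that an occupied mutant site was vacant.

So I couldn't conclude that yet. Two gradients can leave unequal loose carotenoid that looks like a mutation effect at 350–520 nm. I'll record both spectra, dilute the samples twofold without sucrose, and rerun them on 10–30% gradients in 0.05% dodecyl maltoside, at 240,000 × g for 12 hours. Evidence that three gradients suffice is thin, so a dip that merely shrinks will get a fourth. I'll attribute it to integral carotene only if it persists beside an unchanged red difference, then repeat the HPLC on that material.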